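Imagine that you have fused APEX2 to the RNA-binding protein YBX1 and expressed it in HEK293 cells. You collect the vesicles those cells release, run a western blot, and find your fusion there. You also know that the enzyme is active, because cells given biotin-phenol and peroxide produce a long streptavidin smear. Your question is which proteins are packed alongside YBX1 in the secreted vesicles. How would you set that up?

A quick experiment could persuade you that YBX1 has no neighbours there at all. You would add the reagents to the dish, trusting them to cross membranes, isolate the vesicles, and probably see an almost empty lane. Yet that lane would tell you only that labelling had failed. We suspect the vesicles are too dilute, though cells and medium may also use up peroxide or quench radicals. Concentrating after the reaction is too late. You need to make the pellet first and label that.

Begin by growing the cells for about 48 hours with vesicle-depleted serum. Draw off the medium, and label the cells on their own. Centrifuge the medium at 300 × g for ten minutes and at 2,000 × g for twenty. Skip the 10,000 × g spin if you want larger vesicles. Reduce the volume about tenfold by ultrafiltration, then pellet with polymer.

Now pretend that this unlysed pellet is a monolayer, and change solutions without disturbing it. Apply 500 micromolar biotin-phenol for thirty minutes, then one millimolar peroxide for one minute. Quench and wash with ten millimolar ascorbate, five millimolar Trolox and ten millimolar azide, and lyse in RIPA with quenchers.

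How do you know it worked? Blot about 25 micrograms with streptavidin-HRP, looking for a smear well above a no-peroxide pellet. Do this yourselves, because the supporting evidence is qualitative and may not extend to every fusion. Confirm that the fusion, Alix and CD81 are present and calnexin is absent. If the fusion is faint, check for pellet loss and start with more medium.

Finally, capture on streptavidin beads for mass spectrometry. You want a strong eluate and a faint flow-through. Process an unlabelled pellet too, because polymer collects contaminants. And remember that a labelling radius of roughly twenty nanometres covers much of a small vesicle, so your hits are candidates for co-packaging and need not bind YBX1.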